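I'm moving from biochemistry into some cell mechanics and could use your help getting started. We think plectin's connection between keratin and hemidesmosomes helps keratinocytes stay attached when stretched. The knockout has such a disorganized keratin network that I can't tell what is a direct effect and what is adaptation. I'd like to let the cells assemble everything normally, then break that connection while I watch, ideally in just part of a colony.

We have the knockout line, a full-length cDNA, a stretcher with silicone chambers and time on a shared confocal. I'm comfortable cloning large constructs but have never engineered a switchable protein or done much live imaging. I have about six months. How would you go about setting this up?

I'd rescue the knockout with plectin split into halves that separate in light. Use the LOVTRAP pair AsLOV2 and Zdk2, which holds around 10 pN for minutes in darkness and releases under weak blue light. Choose the slow-rebinding V416L variant of LOV2, so fewer links reform between pulses.

- In months one and two, confirm your cDNA is isoform 1a, the hemidesmosomal form. Try two or three splits between the plakin domain and keratin-binding region, keeping the rod with the keratin-binding half. End the N-terminal half with mCherry-AsLOV2 and start the other with Zdk2 and far-red HaloTag, since GFP imaging triggers release. PiggyBac accommodates these large inserts.
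- In month three, sort for modest expression and check keratin organization, integrin β4 localization and stretch resistance in darkness. Compare with unsplit plectin and each half alone. This is your decision point, because stretched plectin may overload the pair.
- In month four, try 458 nm pulses every few seconds, starting near 3 mW/cm² (488 nm also works), and confirm separation. Include a light-insensitive LOV2 control.
- Spend the remainder illuminating half a colony, starting around 10 to 20% stretch, and scoring keratin retraction and detachment. Keep pulsing throughout the stretch.

If dark rescue fails, inducible TEV cleavage is a fallback if you can sacrifice spatial control. PhoCl stays covalent until irreversibly cleaved by 405 nm light, but I'd try it last: even under tension, it may not release at doses your cells tolerate.

Try imaging wild-type cells in laminin-332-coated chambers now, because focusing through silicone during stretch may be your biggest hurdle.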